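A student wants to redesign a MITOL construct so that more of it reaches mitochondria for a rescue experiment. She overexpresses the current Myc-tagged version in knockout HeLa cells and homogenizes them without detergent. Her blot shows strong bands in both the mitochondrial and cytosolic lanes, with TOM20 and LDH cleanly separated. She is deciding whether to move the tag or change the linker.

Does this blot justify recloning?

It does not. Even with four transmembrane segments, correctly targeted MITOL can detach extensively during fractionation while the markers separate normally.

What should she do first?

She should lyse on ice with 10 µM NMS-873 to inhibit p97, the suspected cause, then remove nuclei and centrifuge successively at 3,000 × g and 100,000 × g, blotting all fractions.

How should she decide?

Whether the inhibitor itself helps is unsettled, so she needs a matched vehicle lysate and images of intact cells. Mitochondrial staining and less soluble MITOL with inhibitor favor keeping her construct.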